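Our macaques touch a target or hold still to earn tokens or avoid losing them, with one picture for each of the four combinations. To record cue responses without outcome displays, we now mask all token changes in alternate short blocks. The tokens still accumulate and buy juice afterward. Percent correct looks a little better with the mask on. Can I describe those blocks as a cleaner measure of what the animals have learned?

Most people would first compare overall percent correct, but that can rise while choices become more biased. Masking outcomes may suppress touching mainly for loss pictures, helping nogo-to-avoid while hurting go-to-avoid.

Plot all four accuracies by block type, and compare (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), adjusting for block order. Predict a larger Pavlovian bias under masking, though the evidence is thin and human, so your monkeys may differ. An increase could reflect lower perceived control or greater caution. Either would undermine calling those blocks a cleaner measure of learning.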